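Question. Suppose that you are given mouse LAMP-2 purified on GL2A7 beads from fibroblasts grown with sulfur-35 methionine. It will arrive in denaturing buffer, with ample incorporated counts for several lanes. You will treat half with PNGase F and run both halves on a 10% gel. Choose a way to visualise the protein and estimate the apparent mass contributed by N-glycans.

Model answer. The experiment combines a selective binder with a treatment that changes its target. Such a pairing can make a product seem to vanish, but only if recognition is required after the change. On western blots, GL2A7 can miss PNGase F-treated LAMP-2, perhaps because binding involves a glycan. Results vary by laboratory, so a western would need that checked and an antibody validated on the product.

Here the antibody's work is finished before digestion begins. The radioactive methionine lies in the polypeptide and stays there when glycans are removed, so both forms remain detectable.

Dry the gel and expose it to a phosphor screen as usual. Read both bands against size markers, expecting roughly 100–110 kDa before digestion and 40–50 kDa afterwards, and subtract.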